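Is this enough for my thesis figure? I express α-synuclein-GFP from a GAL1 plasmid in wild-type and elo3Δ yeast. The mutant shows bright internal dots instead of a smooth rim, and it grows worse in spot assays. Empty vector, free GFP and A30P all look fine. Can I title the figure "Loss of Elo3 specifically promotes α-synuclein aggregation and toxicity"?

None of your controls puts much load on membrane trafficking. Deleting ELO3 disturbs sphingolipids, so even innocuous GFP with a plasma membrane anchor forms dots and can slightly slow growth, while free GFP stays diffuse.

Append Ste18's final nine residues to GFP's C terminus in your plasmid. Verify comparable expression, a clean rim and healthy growth in wild type. Image both strains after six hours of induction, then calculate mutant/wild-type growth per construct at three days. Shared dots cannot demonstrate specific aggregation. Only toxicity beyond anchored GFP's might be particular to α-synuclein.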